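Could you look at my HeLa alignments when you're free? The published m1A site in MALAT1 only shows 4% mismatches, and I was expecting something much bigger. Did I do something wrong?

Probably not. I can't see your alignments here, but 4% is plausible for the MALAT1 site, particularly in ordinary RNA-seq. Mismatch rate isn't the fraction methylated, and the strong published signals came from protocols designed to read through m1A, sometimes after antibody enrichment.

I'd check these in order:

1. Your reverse transcriptase may mostly stop at m1A. SuperScript II and III often do, so many modified molecules never give a read spanning the site. Look for read ends piling up beside it, although standard library preparations can blur this. The enzyme can also bypass m1A and insert the correct T, so even stops plus mismatches can underestimate methylation. TGIRT or Induro gives much more readthrough and misincorporation.

2. You may be comparing against an enriched sample. Immunoprecipitation concentrates the modified molecules, so use the paper's input library as your benchmark. Running those reads through your pipeline is the quickest way to separate an analysis problem from a library difference.

3. Your analysis may be losing mismatched reads. Confirm the genome build, coordinate and strand, then view the site in IGV before and after filtering. Mismatches near read ends are often soft clipped, so try end-to-end alignment of trimmed reads. Without UMIs, duplicate removal can also distort counts on a transcript this abundant.

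4. Your preparation may have erased some m1A. Heat at alkaline pH converts it to m6A, which reads as a normal A. Keep fragmentation brief and other handling near neutral pH.

Check the raw counts too. Two mismatches in 50 reads tell you little, whereas 40 in 1,000 are convincing if neighbouring As sit well below 1%. A mixture of substitutions, often including T, fits m1A, while G alone raises the possibility of editing.

If you need to confirm it, run targeted amplicon sequencing with a readthrough enzyme on AlkB-treated and mock RNA, aiming for a few thousand reads per replicate. Include 28S rRNA m1A1322 as a positive control. If that responds strongly and MALAT1 stays low in the mock, your cells may have little modification there, or the enzyme may detect it less efficiently at that site. Telling those apart takes a measurement independent of reverse transcription.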